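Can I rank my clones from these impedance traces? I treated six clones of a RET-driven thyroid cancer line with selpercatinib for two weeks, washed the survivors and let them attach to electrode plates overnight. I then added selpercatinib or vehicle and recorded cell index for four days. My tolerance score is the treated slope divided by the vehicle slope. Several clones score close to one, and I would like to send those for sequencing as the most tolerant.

Ranking now could select the clones that are slowest to regain RET activity. Washing does not guarantee that the kinase restarts, and if it stays off in vehicle wells, both slopes describe inhibited cells. Their ratio then drifts towards one. Continuous recording and growth-rate correction both inherit that denominator.

First, blot phosphorylated and total RET from identically handled wells on days 0, 1, 3, 7 and 15, adding the start and end of recording. For each clone, convert the phospho/total ratios into recovery with (washed − on-drug)/(untreated − on-drug). Use RET itself, since bypass signalling can restore ERK and AKT.

Repeat the traces at each clone's earliest recovery, beside untreated, continuously treated and freshly washed cells. Avoid one long rest for all, because tolerance wears off. Report changes from starting cell counts with your scores, and check caspase activity per viable cell.

This is a precaution drawn from limited evidence with another kinase inhibitor. If your blots show that RET is already active at dosing, it matters much less.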